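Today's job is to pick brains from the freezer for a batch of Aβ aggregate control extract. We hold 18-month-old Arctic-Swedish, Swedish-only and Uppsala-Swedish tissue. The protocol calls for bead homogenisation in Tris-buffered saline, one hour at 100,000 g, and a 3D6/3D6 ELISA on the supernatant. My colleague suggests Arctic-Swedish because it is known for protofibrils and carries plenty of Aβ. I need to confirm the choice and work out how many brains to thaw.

Is there any reason to distrust that suggestion? There would be if we collected the supernatant at 16,000 g. Large aggregates stay suspended at that force, probably including pieces of diffuse plaques broken up by the beads, while dense cores mostly sediment. A line with loose deposits, such as Uppsala-Swedish, can then give the most signal despite having less total Aβ.

Our protocol uses 100,000 g, however. That sends the large material into the pellet, so diffuse plaques offer no advantage. For aggregates that remain soluble at this force, Arctic-Swedish and Swedish-only are the sensible candidates. I will go ahead with Arctic-Swedish as suggested.

1. I will weigh tissue from a few animals and homogenise each sample at 1:5 in cold Tris-buffered saline with protease inhibitors, using the same bead settings throughout.
2. I will spin the homogenates for one hour at 100,000 g and 4 °C, collect the supernatants without disturbing the pellets, and record their volumes.
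3. I will run a dilution series of each in the 3D6/3D6 ELISA, alongside standards and blanks, and find the dilution factor that gives our target signal.
4. I will multiply supernatant volume by that factor to get the volume of working control, and scale it to a whole brain. Dividing the volume we need by this yield, then rounding up, gives the number of brains to thaw.
5. I will prepare the remaining tissue in the same way, pool the extracts and freeze single-use aliquots.
6. I will compare a thawed aliquot with the fresh reading before releasing the batch, and follow long-term stability separately.

The yield has to come from my own dilution series, since a line's reputation gives me no number to plan with. The label will state the buffer, spin and antibody pair, so that the next batch can be made to match.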